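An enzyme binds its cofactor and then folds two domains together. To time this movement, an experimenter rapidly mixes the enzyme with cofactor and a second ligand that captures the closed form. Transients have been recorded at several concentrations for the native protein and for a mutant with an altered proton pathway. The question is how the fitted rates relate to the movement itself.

Capture often releases a proton, and this mutation alters that proton's exit route. With cofactor A, trap L and closed enzyme F, the scheme must therefore read:

E + A ⇌ EA ⇌ FA ⇌ FAL ⇌ FAX + H⁺

Let closure, trap binding and the final chemistry have constants k_c, k_b and k_x. With A saturating, and neglecting reversal for illustration, the mean time to reach FAX is:

τ = 1/k_c + 1/(k_b[L]) + 1/k_x

Infinite L removes only the middle term, leaving 1/τ = k_c·k_x/(k_c + k_x). This approaches k_c only when k_x is much larger. If the mutation makes k_x small, the rate still saturates, but far below closure.

Now observe that k_x depends on the trap's identity, whereas k_c does not, provided traps bind after closure. The procedure follows directly. Record protein fluorescence with chemically different traps, including one already ionized, and extrapolate each to saturation. Unequal limits reveal a contribution from trapping. Then fit the fastest trap's curves globally by integrating the reversible scheme, allowing each species its own fluorescence. The resulting constants depend on the model, because that trap's 1/k_x need not be negligible.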